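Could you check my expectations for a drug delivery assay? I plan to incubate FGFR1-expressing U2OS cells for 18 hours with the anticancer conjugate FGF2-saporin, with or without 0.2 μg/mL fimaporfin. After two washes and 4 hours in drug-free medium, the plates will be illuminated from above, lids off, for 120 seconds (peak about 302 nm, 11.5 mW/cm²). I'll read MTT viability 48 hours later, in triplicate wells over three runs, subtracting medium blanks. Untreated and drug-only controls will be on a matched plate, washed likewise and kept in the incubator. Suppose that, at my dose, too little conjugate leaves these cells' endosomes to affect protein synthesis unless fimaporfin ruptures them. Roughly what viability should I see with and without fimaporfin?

During the 18 hours, the conjugate binds and enters endosomes, while fimaporfin accumulates in their membranes. Washing removes free material, and the chase clears much of the surface photosensitizer while some conjugate is recycled or degraded. On the stated assumption, the remainder is harmless until released. With suitable light, viability would therefore stay near 100% without fimaporfin and fall with it.

The illumination, however, peaks at 302 nm, which is UVB and is absorbed directly by DNA. The dose is 11.5 mW/cm² for 120 seconds, or 1.38 J/cm². Cultured human cells are typically killed by roughly tens of mJ/cm² of UVB, perhaps around a hundred depending on the spectrum. With the lids off, no plastic intervenes. A shallow layer of medium absorbs some UVB, but it would have to remove roughly 99% to make this exposure harmless. Cells will suffer overwhelming DNA and RNA damage whether or not saporin leaves their endosomes.

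Over the next 48 hours, most will die or detach, leaving little capacity to reduce MTT. The control plate escapes the exposure and keeps growing, so the loss could be mistaken for drug activity. None of the listed controls measures the effect of light alone.

Both illuminated groups should therefore read close to the blank, roughly 0–10% of untreated viability, with little or no difference due to fimaporfin. The dark drug-only wells should stay near 100%. To measure delivery, use a source matched to fimaporfin, either blue at about 420–435 nm or red at about 652 nm. Include light-only and fimaporfin-plus-light wells without conjugate, and choose an exposure that leaves the latter mostly viable.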